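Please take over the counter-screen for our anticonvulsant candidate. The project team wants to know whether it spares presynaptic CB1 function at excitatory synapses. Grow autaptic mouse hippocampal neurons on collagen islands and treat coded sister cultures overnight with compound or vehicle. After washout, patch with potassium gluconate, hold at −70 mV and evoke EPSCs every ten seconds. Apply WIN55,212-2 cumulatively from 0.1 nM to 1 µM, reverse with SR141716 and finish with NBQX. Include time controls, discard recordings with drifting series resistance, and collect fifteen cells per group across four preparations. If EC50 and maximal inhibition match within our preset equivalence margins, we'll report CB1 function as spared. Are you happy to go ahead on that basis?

Autaptic neurons suit this question, since each cell supplies its own baseline and WIN55,212-2 suppresses release through presynaptic CB1. Rundown could masquerade as inhibition during a cumulative series, but the time controls and SR141716 reversal address that. NBQX confirms that the currents are glutamatergic, and your series resistance rule limits recording artefacts.

Receptor reserve could preserve maximal inhibition despite a substantial loss of receptors. However, that loss should shift the EC50, which you also measure. Desensitisation during cumulative dosing may distort the curve somewhat, but with matched timing it is not a strong reason to redesign the experiment.

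Washout is more consequential. By the time you record, treated and vehicle cells differ only in whatever persists from the night before. That is a good test for lasting downregulation or uncoupling, but a reversible antagonist or allosteric inhibitor could have left the receptor. The curves could then match perfectly even though CB1 would be impaired throughout dosing in a patient.

There is also a gap between WIN and the synapse's own agonist, 2-AG. Allosteric effects can depend on which agonist is used, so a compound could leave WIN responses intact while weakening endogenous signalling, though labs have reported mixed results on whether the two diverge like this. We have no stated mechanism that excludes this. These cultures offer a convenient test, because a few seconds of depolarisation releases 2-AG and transiently suppresses the EPSC through CB1.

I would go ahead with two additions. Include an arm in which compound remains in the bath at a therapeutically relevant concentration, with matched vehicle, and measure depolarisation-induced suppression of excitation before applying WIN. If those comparisons also meet equivalence margins, reporting CB1 function as spared would be reasonable. I am confident that the present design could miss reversible interference, while an agonist-specific effect is less likely but cheap to check.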